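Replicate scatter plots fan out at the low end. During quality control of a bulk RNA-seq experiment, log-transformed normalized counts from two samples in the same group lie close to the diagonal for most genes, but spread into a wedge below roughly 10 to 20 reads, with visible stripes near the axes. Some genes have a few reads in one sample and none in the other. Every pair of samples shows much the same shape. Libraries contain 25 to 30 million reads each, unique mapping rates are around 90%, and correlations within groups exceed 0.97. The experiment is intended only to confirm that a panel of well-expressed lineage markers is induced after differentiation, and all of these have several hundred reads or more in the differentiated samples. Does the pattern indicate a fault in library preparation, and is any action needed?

No, this is normal counting noise, and the libraries need no corrective action.

Sampling alone gives about 30% variation at 10 reads but only 5% at 400, so the points fan out at the low end of a log plot. The stripes appear because counts are whole numbers, and zero, one and two reads sit far apart on that scale. A weakly expressed gene can easily get a few reads in one sample and none in another.

The depth, mapping rates and correlations are all good, and the induced markers lie well above the noisy region. Go ahead with DESeq2 or edgeR on the raw counts. If a marker is near zero before differentiation, its exact fold change will be imprecise, so show the normalized counts alongside it.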